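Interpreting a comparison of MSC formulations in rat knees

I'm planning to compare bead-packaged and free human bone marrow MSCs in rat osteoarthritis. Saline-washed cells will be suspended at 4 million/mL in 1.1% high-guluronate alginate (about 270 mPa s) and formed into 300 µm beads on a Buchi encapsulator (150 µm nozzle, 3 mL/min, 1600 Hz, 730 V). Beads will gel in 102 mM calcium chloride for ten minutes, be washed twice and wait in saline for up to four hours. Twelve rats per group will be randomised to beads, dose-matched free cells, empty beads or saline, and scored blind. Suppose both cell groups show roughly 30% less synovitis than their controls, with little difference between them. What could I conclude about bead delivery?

Similar results could conceal a benefit of beads if encapsulation weakened the cells, so I would first consider what the machine does to them. Your flow and nozzle give a jet of roughly 3 m/s. Shear at the wall is high, but exposure lasts around a millisecond or less, the alginate thins under shear, and many cells travel away from the wall. The vibration simply breaks up the jet, and the 730 V charges droplet surfaces without putting a comparable voltage across the cells. Hiding a substantial advantage would require a large, lasting loss of function, which is unlikely at these ordinary settings.

The calcium bath and saline wait are also stresses that the free cells may not share. However, ten minutes of gelling is normally well tolerated, high-guluronate beads hold together in saline over this period, and 300 µm beads at this cell density pose little diffusion problem. Four hours without nutrients may cost some viability, but probably too little to overturn the comparison. Keep the waiting times similar and match doses by viable cells at injection.

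Alginate itself could irritate the synovium, so that equal percentage reductions conceal different final scores. Your empty-bead group measures this directly. If it resembles saline, the concern falls away, and if it is worse, the absolute scores will show the cost of the carrier.

You could conclude that bead-packaged MSCs retain their anti-inflammatory effect, and that packaging gave no detectable advantage over free cells for synovitis at this dose and time point. Machine damage is an unlikely explanation for the similarity. Report the difference between the two control-adjusted effects with its confidence interval, because twelve rats per group could miss a modest advantage and would not by itself establish equivalence. The result would leave open whether beads prolong cell retention or give a longer-lasting benefit.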